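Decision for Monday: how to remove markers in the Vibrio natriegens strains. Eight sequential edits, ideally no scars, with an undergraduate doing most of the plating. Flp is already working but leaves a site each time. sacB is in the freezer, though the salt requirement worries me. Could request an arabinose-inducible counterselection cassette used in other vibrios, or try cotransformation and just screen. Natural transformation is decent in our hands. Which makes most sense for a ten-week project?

I'd use cotransformation. It is established in V. natriegens as MuGENT, leaves no scars at the targets, and can deliver several edits per round, which matters with eight to make in ten weeks. The undergraduate's work is also the same each time: transform, plate and screen.

Make each unmarked edit as a PCR product with about 3 kb arms, since shorter ones sharply reduce cotransformation. Start with roughly 50 ng of a selectable fragment aimed at a neutral site and 1 to 3 µg of each unmarked product, using your existing competence protocol. Alternate two resistance markers at that site so each round replaces the last. Try two or three edits at once, screen 48 colonies by multiplex PCR, and carry forward the clone with the most. Restreak and retest before freezing each round, because colonies can be mixed. Keep any tfoX plasmid until the end.

Spend the first two weeks making fragments and testing one edit. If about 10% or more of colonies carry it, continue, allowing five weeks for editing and the remainder for marker removal, plasmid curing and genome sequencing. If it is only a few percent, increase the unmarked DNA and screen pools before switching methods.

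Flank the selectable markers with FRT sites and your working Flp can remove the last one, leaving a single scar at a neutral site. I wouldn't use Flp for all eight, since the accumulated sites can recombine with each other and delete or invert the DNA between them.

Request the arabinose cassette now as the backup. It is the better option for a stubborn edit or a completely scarless finish, but check for around 1,000-fold killing first, on glucose-free medium, because glucose represses the promoter. Test it at the intended locus in your strain, and ask for its exact sequence and any variants, since working in other vibrios doesn't guarantee it will kill in yours. I'd rank sacB after that, although it has been used in this species. Salt can weaken the selection, so compare 10 to 15% sucrose plates at a few reduced salt levels before relying on it.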